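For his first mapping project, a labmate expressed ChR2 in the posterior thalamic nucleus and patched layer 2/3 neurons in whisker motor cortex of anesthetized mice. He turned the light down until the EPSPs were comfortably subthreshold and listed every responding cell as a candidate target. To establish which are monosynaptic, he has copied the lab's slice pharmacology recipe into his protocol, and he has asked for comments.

Raise the light to about 20 mW, since dim flashes can delay direct responses. Then replace the slice recipe with 1 mM topical TTX alone. Bath concentrations might leave deep relay neurons spiking, and the convulsant 4-AP is unnecessary because strongly illuminated terminals still release in vivo. Once injected current cannot fire the cell, count persisting EPSPs as direct. Do this in around 15 neurons and set a cutoff from their pre-drug onsets, expecting roughly 5 ms. Provided the groups barely overlap, latency under the same light can classify the rest.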